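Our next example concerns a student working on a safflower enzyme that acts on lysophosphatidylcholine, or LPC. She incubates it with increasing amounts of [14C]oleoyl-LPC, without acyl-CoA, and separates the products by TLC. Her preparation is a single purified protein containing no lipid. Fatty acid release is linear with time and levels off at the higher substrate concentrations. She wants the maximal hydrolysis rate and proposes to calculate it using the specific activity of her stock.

Recall what happens when we study partitioning in microsomes. They bring their own LPC, about 14 nmol/mg protein in safflower. There we match the measured pool, since excess may divert label from phosphatidylcholine to fatty acid. We also count diacylglycerol as a probable downstream product and correct for dilution.

But her protein is pure and lipid-free. There is no pool to match, and nothing dilutes her label. She should proceed as planned, dividing fatty acid radioactivity by stock specific activity, time and protein, then fitting the saturation curve.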